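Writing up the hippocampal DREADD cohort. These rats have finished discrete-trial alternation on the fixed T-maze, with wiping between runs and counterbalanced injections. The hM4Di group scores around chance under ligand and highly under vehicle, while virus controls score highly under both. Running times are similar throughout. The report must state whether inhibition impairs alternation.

Maze rotation helps when arm cues might be keeping partly silenced rats' scores high. These rats fall to chance, so no deficit is being concealed, and the usual analysis applies.

1. Calculate each rat's accuracy under each injection, because the animal is the experimental unit.
2. Test the virus-by-drug interaction, which separates inhibition from effects of the ligand alone.
3. If it is supported, report impaired alternation with an effect size and confidence interval. Leave open which cues the rats failed to use, since this task does not distinguish them.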